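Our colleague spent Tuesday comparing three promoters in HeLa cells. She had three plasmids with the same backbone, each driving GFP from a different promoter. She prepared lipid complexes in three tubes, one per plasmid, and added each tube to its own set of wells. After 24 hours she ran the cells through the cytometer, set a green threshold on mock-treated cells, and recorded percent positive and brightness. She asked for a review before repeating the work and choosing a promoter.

Her gating is appropriate, and she can repeat the experiment with the same readout.

Three transiently transfected plasmids and only one color deserve a second look. When plasmids are mixed and delivered to the same cells, many cells express only part of the set, despite taking up plenty of DNA. One reporter then overcounts the cells expressing everything. Such an experiment needs a different reporter on each plasmid and a gate requiring all of them.

Here, each well received just one plasmid. No cell is expected to express a combination, and GFP is the very product she wants to measure. A green cell is direct evidence of expression from the construct in that well. She needs neither additional reporters nor a co-expression correction.

For the repeats, she should proceed as follows:

1. Seed equal cell numbers, and keep the molar amount of plasmid, the total DNA and the lipid dose matched across promoters.
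2. Include mock-treated wells, and harvest all samples at the same time after transfection.
3. Exclude debris, doublets and dead cells, keeping the instrument settings constant and the brightest cells on scale.
4. Apply the same mock-derived GFP threshold to every sample.
5. Calculate percent positive as 100 times the number of green live singlets divided by all live singlets. Record the geometric mean intensity of the positive cells and the viability alongside it.
6. Repeat on separate days, preferably with independent DNA preparations, and treat each day as one replicate.

She should read brightness and percent positive together, because a weak promoter can leave some expressing cells below the threshold. If the ranking holds across the repeats and viability is acceptable, she can choose the promoter that gives the expression level she needs.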